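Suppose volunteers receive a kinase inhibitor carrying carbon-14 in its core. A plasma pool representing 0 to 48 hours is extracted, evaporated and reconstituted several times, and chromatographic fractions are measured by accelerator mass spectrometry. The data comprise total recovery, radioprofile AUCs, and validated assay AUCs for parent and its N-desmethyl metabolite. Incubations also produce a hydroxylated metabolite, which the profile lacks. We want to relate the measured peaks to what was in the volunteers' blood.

Let H and D be the true molar amounts of hydroxylated and N-desmethyl metabolite. Suppose workup converts a fraction f of the first into the second, as when an N-hydroxymethyl intermediate releases formaldehyde. Ignoring physical losses, we observe:

H(observed) = (1 − f)H

D(observed) = D + fH

The sum is H + D for every f, so recovery says nothing about conversion. Moreover, an empty peak fits either H = 0 or f = 1, and no detector applied to that extract can distinguish them. We need a preparation that makes f small, which leads to the following procedure.

1. Unaltered material is required, so keep frozen aliquots back before pooling.

2. Identify possible precursor and product pairs from in vitro, animal and earlier clinical findings. A glucuronide lacking its hydroxylated precursor is a clue, though not proof.

3. Minimize f, which is the decisive step. Subject aliquots spanning the 48 hours to one cold protein precipitation without evaporation. Analyze them promptly by high-resolution LC-MS together with the full extract. Seek every candidate, including shifts from parent of +15.995 and −14.016 Da, confirming retention and fragmentation.

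4. Compare metabolite-to-parent signals. With a stable parent, the precursor's ratio scales with 1 − f, so its disappearance on full processing indicates an artifact. Test conversion by taking blank plasma spiked with standard or incubate through both preparations.

5. Calculate R = assay AUC / radioprofile AUC over 0 to 48 hours. If the assay avoids conversion and other biases are shared with parent, R(product)/R(parent) is approximately D/(D + fH). A value distinctly below one suggests inflation. A value near one remains possible when fH is small or both methods cause conversion.

6. Before the fresh analysis, claim only "not detected in processed extracts." Afterward, call a metabolite seen only there circulating but unquantified, and its product a possible sum. Unequal LC-MS responses mean that finding H requires a calibrated, stability-controlled assay.

The algebra is general, but the practical evidence involves just one drug and supplies no typical f.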